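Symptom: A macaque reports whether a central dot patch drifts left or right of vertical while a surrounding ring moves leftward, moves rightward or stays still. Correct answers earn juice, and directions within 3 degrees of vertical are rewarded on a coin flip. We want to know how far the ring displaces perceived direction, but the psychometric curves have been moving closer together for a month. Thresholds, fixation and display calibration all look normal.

Likely cause: The monkey is learning to offset the illusion. Whether near-vertical trials pay randomly, always or never, its remaining errors fall mostly on one side, so compensating earns juice.

Fix: After each trial, refit all conditions jointly, using informative priors, with one shared decision bias and a perceptual shift for each ring condition, fixed at zero for the still ring. Reward "right" when direction exceeds that condition's estimated shift, and "left" otherwise. Keep decision bias out of this boundary. Compensation already learned will pass for perception, so this monkey's estimates remain suspect.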